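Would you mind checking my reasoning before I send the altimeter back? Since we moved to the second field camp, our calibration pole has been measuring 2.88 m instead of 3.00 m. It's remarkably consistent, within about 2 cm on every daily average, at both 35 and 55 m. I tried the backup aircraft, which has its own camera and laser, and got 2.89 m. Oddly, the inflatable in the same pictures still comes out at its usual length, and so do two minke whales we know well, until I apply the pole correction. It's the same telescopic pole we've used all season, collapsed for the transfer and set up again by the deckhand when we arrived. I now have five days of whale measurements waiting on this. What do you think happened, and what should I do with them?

I think the pole is now really about 2.88 m long, so hold on to the altimeter. A section probably wasn't fully extended after the transfer, or slipped before it was locked. Two independent systems agree, the shortfall is the same at both heights, and the inflatable and known whales are right until you correct them.

Put a steel tape on the pole before anyone adjusts it, measuring between the exact points you click, and photograph the joints. If its overall length is 3.00 m, look for a moved marker or an end that is submerged or hard to see from above.

Your five days of data should be fine. Remove the correction based on 3.00 m, which inflates every whale by about 4.2%, and rerun the calibration with the taped length for all flights since the move. The steady daily averages suggest one value will cover all five days. Leave the first camp's results as they are.

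If the pole has already been reset, use your calibration from before the move, with the inflatable as the check, and note that in your records. Don't adopt the drone's 2.88 m as the true length, since that would be circular. From now on, pin and paint-mark each joint, and tape the pole after every reassembly.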